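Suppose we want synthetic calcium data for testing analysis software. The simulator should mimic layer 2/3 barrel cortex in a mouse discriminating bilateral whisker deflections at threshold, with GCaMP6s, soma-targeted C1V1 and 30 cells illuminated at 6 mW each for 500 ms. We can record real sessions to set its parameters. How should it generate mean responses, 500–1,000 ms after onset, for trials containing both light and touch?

Most people would add the two separate responses and subtract one allowance for inhibition from every cell. Following how the averages arise shows why that fails.

A light-activated target receives two inputs. For a class of such cells, call the mean response to light P, to bilateral deflection S, and to both C. Define the shortfall as D = P + S − C, so that C = P + S − D.

In this preparation, D is about zero for contralateral-preferring targets and about 0.1 ΔF/F for untuned and ipsilateral-preferring ones. If a fraction f of targets prefers the contralateral side, pooling gives

D(pooled) = f × 0 + (1 − f) × 0.1.

Taking f = 0.25 for illustration gives 0.075. Subtracting that everywhere puts the contralateral class 0.075 too low and the others 0.025 too high. The errors cancel in the grand mean, so the simulator would look right while understating the difference between classes by 0.1.

D is only a net quantity. Inhibition recruited by the whiskers is a likely, unproven source of the shortfall, and a zero could conceal a loss balanced by supralinear excitation. It should therefore enter the simulator as a measured offset.

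An untargeted neighbour has no direct light drive to add. Whisker-responsive neighbours lose about a fifth of their response, giving C ≈ 0.8 × S, and contralateral preference does not exempt them.

The procedure follows from this.

1. Record a few sessions with light, bilateral, combined and blank trials randomly interleaved at about 15% each, and unilateral trials making up the remainder.
2. Separate activated targets from other cells, and classify them by a rank-sum test between sides at p < 0.05.
3. Estimate D within each class, at 6 mW and one lower power, to confirm the split and see whether D varies with P.
4. If the split holds, begin by generating class means as P + S for well-driven contralateral targets, P + S − D for the other targets and 0.8 × S for responsive neighbours.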